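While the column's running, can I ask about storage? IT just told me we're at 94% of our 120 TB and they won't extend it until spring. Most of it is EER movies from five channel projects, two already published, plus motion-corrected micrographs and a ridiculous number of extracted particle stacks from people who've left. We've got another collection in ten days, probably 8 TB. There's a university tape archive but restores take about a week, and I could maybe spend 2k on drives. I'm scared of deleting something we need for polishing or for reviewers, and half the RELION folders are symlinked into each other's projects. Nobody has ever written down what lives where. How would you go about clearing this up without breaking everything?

Move the published projects' movies to tape first, then clear regenerable files. You have about 7 TB free, so aim for 25 TB to cover collection and processing.

- Today, start the tape transfer and ask everyone to stop moving files. Run du for sizes and `find /your/root -type l -printf '%p\t%l\n'` to map links. Record each dataset's owner, location and dependencies in a shared sheet.
- Verify checksums and request a test restore immediately, so it returns before collection. Include gain references and acquisition metadata. EMPIAR gives published data a free second home.
- Delete departed users' intermediate particle stacks once you've checked that no active links or STAR files point to them. They can be re-extracted from micrographs and coordinates.
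- Next, remove corrected micrographs from dormant projects whose movies are safe.
- Keep final polished particles, maps, half maps, masks, job settings and all STAR files. Polishing needs the movies, gain reference and motion correction metadata, so leave those online for anything active or under review.

Leave directory structures intact, and rename deletion candidates for a few days first to see what breaks. RELION's Gentle clean also helps, but frees nothing until you empty Trash.

Spend part of the 2k on two 20 TB drives now, so the new collection can land in duplicate if tape runs late.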